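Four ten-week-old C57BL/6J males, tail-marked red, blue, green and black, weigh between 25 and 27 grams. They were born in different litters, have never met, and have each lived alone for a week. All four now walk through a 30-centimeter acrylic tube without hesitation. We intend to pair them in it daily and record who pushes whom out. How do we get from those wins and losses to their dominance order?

Let p be the probability that red beats blue. If contests are independent, two in succession have the same winner with probability p² + (1−p)². This equals one half for an even pair and approaches one only when the pair is strongly lopsided. Stable ranks therefore need something that drives p away from one half.

Early tube wins might seem sufficient, but strangers housed apart generally keep reversing for about a week. The missing ingredient is probably territorial interaction, so supply it before testing. Since residence may favor the host, each pair must meet in both home cages. That gives 4 × 3 = 12 encounters over about six days. Run each for 30 to 60 minutes under dim red light, and otherwise maintain single housing.

The asymmetry shows in who gives way. Let A be red's seconds of fleeing, avoidance, curling up and upright fending, and let B be blue's. An intense encounter can inflate both, but a common multiplier cancels in A/(A+B). The higher this ratio, the lower red's expected rank. Attacks and these small weight differences should not be expected to predict it.

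Next, sample the outcomes with two tube round robins per day, in opposite orders, for a minimum of seven days. Update Elo ratings by K(S−E), where K is a fixed step size, S is one for a win and zero for a loss, and E is the expected win probability.

Even p = 0.5 generates standings, so test their persistence. Give consecutive round robins a stability score running from zero for complete reshuffling to one for no change. Tally each pair's successive repeats up to four, restarting from zero whenever the winner flips. Compare both with simulations at p = 0.5, and require four round robins of constant ranks before intervening.

The algebra does not guarantee the biology. The effect comes from one laboratory, with mixed results in others, so measure your own reversal rates, ideally beside time-matched tube-only quartets.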